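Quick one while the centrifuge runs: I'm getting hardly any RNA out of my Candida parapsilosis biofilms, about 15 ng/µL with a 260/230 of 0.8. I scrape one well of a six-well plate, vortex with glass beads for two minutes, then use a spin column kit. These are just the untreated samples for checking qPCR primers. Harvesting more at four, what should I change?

Change the lysis first, because two minutes of vortexing leaves many Candida cells intact, and pool more wells, since C. parapsilosis biofilms can be thin. The low 260/230 probably reflects dilute RNA plus a little guanidine or matrix carryover.

For the four o'clock harvest, I'd do this:

1. Pool three to six wells. Rinse gently, scrape into ice-cold PBS, pellet and remove all the liquid so it doesn't dilute the lysis buffer. Stay within the kit's yeast limit, often about 5 × 10^7 cells per column, and snap-freeze the rest.

2. Add 600 µL lysis buffer, with 1% beta-mercaptoethanol if your kit uses it, and about 300 µL of 0.5 mm glass or zirconia beads.

3. Bead-beat for five 30-second bursts, with a minute on ice between them. If you only have a vortexer, do eight to ten one-minute rounds at full speed. Check a drop under the microscope and continue until most cells are ghosts or fragments.

4. Spin for two minutes at full speed and transfer the supernatant before adding ethanol, as debris and matrix clog columns.

5. Treat with DNase on the column, add an extra final wash, and spin dry for two minutes in a fresh tube.

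6. Elute in 30 µL water after a two-minute soak, then pass the eluate through again.

If you have a liquid culture, process a pellet alongside. A good yield from that alone points to biofilm biomass or matrix, while poor yields from both point to lysis or the kit, so check that ethanol was added to the wash buffer. Hot acid phenol at 65°C followed by column cleanup is the dependable fallback.

Keep today's RNA, as 10 µL gives you a nominal 150 ng, probably enough to check melt curves and product sizes with a no-RT control. You can also measure primer efficiency on genomic DNA, provided the amplicons don't span introns.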